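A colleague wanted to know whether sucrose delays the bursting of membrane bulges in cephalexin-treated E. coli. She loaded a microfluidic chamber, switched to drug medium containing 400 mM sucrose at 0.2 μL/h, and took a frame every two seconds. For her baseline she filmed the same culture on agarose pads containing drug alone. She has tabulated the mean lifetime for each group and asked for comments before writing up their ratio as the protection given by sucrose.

The ratio combines the effects of sucrose and perfusion. An attached bulge grows as the wall defect widens, raising its tension, pR/2, where p is turgor pressure and R is radius. On pads it typically bursts within a few minutes. Even slow flow can detach a bulge, which then lingers without growing and reveals little about its parent cell.

The first two changes below matter most.

1. Add a flow-only control. Keep the chamber, flow rate, cephalexin and medium switch identical, omit the sucrose, and measure protection against this baseline.
2. Score detachment as an outcome. Follow each bulge, noting when a gap appears or it moves independently, and afterward record the fates of bulge and body separately. Inspect any bulge whose growth stalls.
3. Keep imaging every two seconds or faster, and record long enough to capture lifetimes of tens of minutes.
4. Start timing at a fixed, resolvable fitted radius, such as 0.2 μm. Where a cell has several bulges, time the first to burst.
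5. Stop at rupture and take the radius from the preceding frame. Tally separately any events shorter than one frame or one second, whichever is longer. Censor bulges that leave the field or outlast the recording.
6. Give each condition's detached fraction and its lifetimes with and without detached bulges. Analyze detachment as competing with rupture, since merely discarding these bulges preferentially removes long-lived ones.
7. Use bootstrap intervals and distribution-free comparisons, as lifetimes are roughly exponential.

The flow effect rests on modest evidence, and these detachment rules are precautions that have not been validated as a correction. She should plot radius against time for her longest survivors. A plateau after separation implicates detachment. If attached bulges in the control also outlive those on pads, she should look for other platform differences and repeat with flow reduced or stopped.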